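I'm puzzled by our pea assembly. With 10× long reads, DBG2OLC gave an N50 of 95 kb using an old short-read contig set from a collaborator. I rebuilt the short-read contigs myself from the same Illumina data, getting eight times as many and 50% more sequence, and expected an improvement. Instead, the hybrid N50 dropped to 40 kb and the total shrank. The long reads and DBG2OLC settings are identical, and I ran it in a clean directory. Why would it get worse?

My best bet is that your extra sequence is mostly short, repetitive or erroneous contigs that your collaborator's set excluded. DBG2OLC overlaps long reads by the contigs they share, so it needs unique anchors, and extra contigs can make the assembly both shorter and more fragmented. Pea is very rich in repeats, which create conflicting overlaps, and at 10× there are few reads to resolve them.

Alternatively, your build may be more fragmented or redundant because of a different k or weaker error filtering. Tiny contigs collect too few k-mer matches to anchor noisy reads, and near duplicates compete for them.

To distinguish these, compare length distributions with seqkit stats, map the Illumina reads to your set and plot depth against length. A sharp minimum length in the old file suggests it was filtered. Abundant high-depth contigs indicate repeats, low-depth ones suggest errors, and normal-depth sequence in smaller pieces means fragmentation.

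Keep contigs in the single-copy band where the long ones cluster, starting at half to 1.5 times its central depth. Then try minimum lengths of 300, 500 and 1,000 bp, each with LD 0 and otherwise unchanged settings. Expect to discard most of your contigs. If N50 and total length recover, you have your explanation, though check BUSCO and read mapping because misjoins and duplication can inflate both. If not, ask for your collaborator's command and rebuild, using unscaffolded contigs, before sweeping AdaptiveTh from 0.001 to 0.01. Keeping the old set is also perfectly reasonable, since the long reads supply the sequence between anchors.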